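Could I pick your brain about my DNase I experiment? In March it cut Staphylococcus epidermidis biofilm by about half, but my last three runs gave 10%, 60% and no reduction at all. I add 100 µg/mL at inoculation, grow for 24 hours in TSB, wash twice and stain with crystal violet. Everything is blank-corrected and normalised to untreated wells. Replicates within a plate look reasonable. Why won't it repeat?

My best bet is that the DNase activity varies between runs. The enzyme loses activity with freeze-thawing, vortexing and storage in dilute solution, and it needs magnesium and calcium, which TSB doesn't supply in controlled amounts. Make a fresh stock at 5 to 10 mg/mL in the supplier's recommended buffer, mix gently and freeze single-use aliquots. Match lots by activity units, and try 1 mM magnesium chloride and 0.5 mM calcium chloride in all wells, including controls, checking that the medium stays clear.

The next suspect is the biofilm itself. S. epidermidis shifts its matrix with glucose, salt and culture history, and films rich in polysaccharide can be much less sensitive to DNase. Normalising hides this, so compare the raw untreated readings from March with the last three runs. If the failures had the heaviest films, suspect this or a saturated readout, and dilute any extracts reading above about 2. Use one TSB lot, a fresh streak from frozen stock, and a fixed overnight culture age and starting density.

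Washing could also contribute, since DNase may loosen a film that only comes away on days when you rinse harder. Keep the volume, pipetting speed and operator the same.

To separate these, run old and fresh enzyme, each with and without added cations, on three independent cultures in one plate, with matching buffer controls. Alongside, incubate each enzyme with about 0.5 µg of plasmid or lambda DNA in your TSB for 30 minutes at 37°C, and run a gel beside an enzyme-free sample. If only fresh enzyme digests it, your stock has deteriorated, while digestion only with cations implicates the medium. Good digestion throughout points to the cultures or washing.

If your blanks contain DNase, check whether they read above sterile TSB with buffer. Added protein may retain more dye without bacteria, so subtracting it can exaggerate inhibition in thin films. If they do, blank all cultures against TSB with buffer and report the enzyme-only wells separately.

If active enzyme still gives erratic results, measure attachment at 2 to 6 hours, when extracellular DNA usually matters most. And if March was a single run, the true effect may simply be smaller than half.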